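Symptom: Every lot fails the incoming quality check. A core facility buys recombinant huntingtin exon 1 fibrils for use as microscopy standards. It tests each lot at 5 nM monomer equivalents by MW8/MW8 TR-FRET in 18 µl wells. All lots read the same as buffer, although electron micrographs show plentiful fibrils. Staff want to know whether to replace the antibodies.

Remedy: Load more fibrils before replacing anything. This unwashed assay covers roughly 40 nM to a few micromolar, so good material at 5 nM should look like buffer. The same antibodies reach picomolar levels in washed electrochemiluminescence, which is a different format.

Retest near 500 nM final, with 3 ng MW8-terbium and 30 ng MW8-d2 per 18 µl. Because the window is approximate and may shift with fibril structure, titrate one lot twofold from a few micromolar to 20 nM. Set the test concentration high in the proportional region.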